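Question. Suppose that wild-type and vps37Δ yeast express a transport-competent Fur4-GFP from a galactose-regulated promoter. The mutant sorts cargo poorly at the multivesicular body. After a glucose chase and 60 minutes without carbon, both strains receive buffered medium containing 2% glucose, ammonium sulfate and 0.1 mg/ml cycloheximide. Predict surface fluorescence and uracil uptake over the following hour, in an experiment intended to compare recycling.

Model answer. The tag might be suspected of disabling the permease, but the fusion is stated to transport.

More significant is that recovery takes place under a general inhibitor. Such agents can affect more than the step they were chosen for, so genotype alone may not predict the outcome.

From genotype, one expects wild type to send Fur4 to the vacuole and the mutant to return it to the surface. It is an unexplained fact, however, that cycloheximide prevents detectable Fur4 recycling in vps37Δ. Neither strain will regain surface fluorescence or uptake, falsely suggesting that the mutation has no effect on recycling.

To see the difference, omit the drug and depend on promoter repression, begun with 20 minutes in glucose before starvation. Divide each starved culture between glucose alone and glucose with cycloheximide, then image and measure uptake at 3, 10, 30 and 60 minutes. Of the four cultures, only untreated vps37Δ should recover.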